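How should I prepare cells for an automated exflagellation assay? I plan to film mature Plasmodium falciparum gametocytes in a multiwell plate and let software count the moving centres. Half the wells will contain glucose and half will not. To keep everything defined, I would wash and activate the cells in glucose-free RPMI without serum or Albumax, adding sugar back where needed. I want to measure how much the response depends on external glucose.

**Best answer:** Put 0.1% human serum in every wash and well. Without any, the NF54 strain exflagellates erratically even in plentiful glucose, however you count it. This trace restores the full response with glucose and gives none without, contributing an estimated 5 µM against a half-maximal requirement near 100 µM.

Check your line against wells containing glucose and 10% serum. If your glucose wells match those and your glucose-free wells show no exflagellation, start filming. Otherwise, titrate serum from 10% to zero, with and without glucose, in at least three independent cultures, and adopt a level passing both tests.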